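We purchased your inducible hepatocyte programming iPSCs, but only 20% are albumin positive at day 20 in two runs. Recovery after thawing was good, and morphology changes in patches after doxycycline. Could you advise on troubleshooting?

The patchy response most likely reflects uneven induction, and we suggest checking these in order:

1. Dense colonies often convert poorly. Seed single cells evenly at 0.5, 1 and 1.5 times the recommended density.
2. Doxycycline may be limiting. Use fresh stock, replace it daily, and compare the recommended dose with double.
3. Some cells may have silenced the transgenes. Use your earliest passage, with selection if the protocol allows.

Staining for a programming factor at 48 hours will help distinguish these, as negative patches in every condition suggest silencing. If expression is uniform and later cultures are broadly HNF4A and AFP positive, try fresh maturation medium for another week.

Should negative patches persist, please send us your lot number, passage number and images so we can investigate and discuss replacement.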